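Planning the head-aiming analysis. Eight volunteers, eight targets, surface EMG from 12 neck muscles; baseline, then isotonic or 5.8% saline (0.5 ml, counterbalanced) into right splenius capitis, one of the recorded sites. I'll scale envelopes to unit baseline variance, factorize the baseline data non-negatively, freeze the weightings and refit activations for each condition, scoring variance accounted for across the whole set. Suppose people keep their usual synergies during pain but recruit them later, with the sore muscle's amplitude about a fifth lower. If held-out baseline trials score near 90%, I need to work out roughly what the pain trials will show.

Start with what the muscle goes through. Hypertonic saline excites its nociceptors within seconds, and pain builds over a minute or two before fading over several more as the salt disperses. A late recording could therefore catch a recovered muscle, but trials run promptly, with ratings alongside, should fall within the painful period. Let the pain resolve before the isotonic trials in those who get hypertonic saline first.

During that period, your volunteers recruit the same muscle combinations later. Because you refit the activations at every time point, the model simply moves them later too, even if each synergy has a different delay. That costs essentially nothing, provided your analysis window still contains the movement. Only delays between muscles within a synergy would strain the frozen weightings, and you haven't supposed those.

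The injected channel could lower the overall score by itself, since frozen weightings can't turn down one muscle independently. However, a 20% amplitude loss gives a squared error of about 4% of that channel's signal power. With twelve similarly weighted channels, that is roughly 0.04/12, or 0.3 percentage points, and refitting absorbs some of it. A large tonic offset scored against mean-centred variance could raise the cost to a point or two. To lose ten points, that one channel would have to dominate the data, which your scaling guards against.

You should expect the pain trials to score about 89 to 90%, practically the same as held-out baseline and isotonic trials. The pain effect will appear as later activation peaks and a smaller right splenius envelope, which the model will slightly overpredict, so keep the baseline scaling factors and examine timing and per-muscle residuals. A large fall in the overall score would need some change beyond the ones you describe.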